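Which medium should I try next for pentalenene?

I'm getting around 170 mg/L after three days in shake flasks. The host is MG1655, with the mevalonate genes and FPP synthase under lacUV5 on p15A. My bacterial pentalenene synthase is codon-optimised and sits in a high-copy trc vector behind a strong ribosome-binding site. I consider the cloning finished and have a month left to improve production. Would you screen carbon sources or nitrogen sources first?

Best answer: Move pentalenene synthase to a T7 promoter and switch to MG1655(DE3) before screening either. You need the lysogen because your present host has no T7 RNA polymerase. Give the gene its own ColE1-type plasmid and leave your p15A construct alone.

Good codons and efficient translation initiation do not guarantee that trc delivers enough protein. When it doesn't, FPP backs up and inhibits mevalonate kinase, and a better feed is unlikely to cure that. Extra synthase speeds cyclisation and probably releases this brake too. Around threefold is a reasonable hope for your enzyme, although the benefit varies widely and has been established for very few synthases.

To check, transform your old plasmid pair into the new host as well. Run both versions across a few IPTG doses, bearing in mind that the inducer turns up the upstream genes too. Sample daily for three days and correct for overlay evaporation. If you can, look for more soluble synthase and a smaller FPP pool alongside the higher titre. Then screen media with the winner.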